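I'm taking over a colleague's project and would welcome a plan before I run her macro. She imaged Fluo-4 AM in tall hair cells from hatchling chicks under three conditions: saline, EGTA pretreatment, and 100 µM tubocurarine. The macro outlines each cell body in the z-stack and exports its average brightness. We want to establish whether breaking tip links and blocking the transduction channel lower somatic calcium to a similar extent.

Change the macro's outline first. In side view, it should keep only the cytoplasm between mid-soma and a line just inside the basal pole. The upper soma contains puncta, apparently organelles holding Fluo-4, that keep shining when transduction ceases. Averaging them in makes both treatments look too weak.

Use lengthwise intensity profiles to confirm that the puncta end above your cutoff, and move it down for all three conditions if necessary. Then express each basal mean relative to its saline control. Either treatment should take away around half the signal.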